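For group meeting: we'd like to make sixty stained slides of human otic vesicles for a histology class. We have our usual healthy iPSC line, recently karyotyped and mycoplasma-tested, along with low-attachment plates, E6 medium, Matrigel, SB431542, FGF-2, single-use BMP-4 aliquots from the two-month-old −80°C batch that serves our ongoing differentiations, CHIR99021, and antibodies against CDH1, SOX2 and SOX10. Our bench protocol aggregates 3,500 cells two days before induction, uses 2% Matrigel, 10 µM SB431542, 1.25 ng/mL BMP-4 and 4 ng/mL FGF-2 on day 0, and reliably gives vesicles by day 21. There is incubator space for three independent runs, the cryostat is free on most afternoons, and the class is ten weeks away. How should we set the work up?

Sixty slides is a modest demand, since one aggregate with several vesicles can supply a number of useful sections. The real question is whether anything our protocol depends on will be different this time.

The likeliest weak point is BMP-4. The right dose depends on how much BMP signalling the cells supply themselves, so 1.25 ng/mL could give neural tissue in one line and too much surface ectoderm in another. But this is our usual line, recently checked, and that dose already works for it. Loss of activity in storage also seems unlikely, because the aliquots are single-use, have spent only two months at −80°C, and come from the batch serving our ongoing differentiations. A fresh titration would spend three weeks telling us what we already know.

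Could we show students the wrong structure? These aggregates can also contain neuroepithelium, neural crest and epidermal cysts, and none of our markers is otic on its own. Together, though, they should serve well. Neural crest can express SOX10 but should not form a CDH1-positive epithelium around a lumen, neuroepithelium generally lacks CDH1, and epidermis should lack the combination of SOX2 and SOX10. That is enough for teaching from a familiar protocol. We might worry about maturity if the class needed hair cells, but it needs vesicles, which we get by day 21.

Some sections will miss the vesicles, and a run could disappoint. With each culture taking 23 days from aggregation and the cryostat usually free, we can fairly confidently absorb both.

We should go ahead with the bench protocol unchanged, including its usual later steps and CHIR99021 timing. We can start the three runs over the next three weeks, fix each at day 21, section in weeks five to seven, and stain for CDH1, SOX2 and SOX10 in week eight. That leaves a fortnight to choose the best sixty slides.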